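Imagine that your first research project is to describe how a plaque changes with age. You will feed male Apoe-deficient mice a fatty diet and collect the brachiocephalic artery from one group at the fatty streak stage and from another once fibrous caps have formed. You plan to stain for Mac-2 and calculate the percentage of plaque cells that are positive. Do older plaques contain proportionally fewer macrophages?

Your percentage could fall even if CD68-positive cells held perfectly steady. Mac-2 labels only some of those cells, and its coverage worsens with lesion stage. Don't assume the gap is trivial in the streaks, and in the advanced plaques expect to miss more than half. With one stain, you cannot tell fewer cells from fewer labeled cells.

So put CD68 and Mac-2 on the same slide, stain the nuclei, and run matched IgG controls. Take three to five sections from each mouse and count the plaque from edge to edge. Now ask two questions at each stage. How much of the plaque's cell population is CD68-positive? And of those cells, what fraction also has Mac-2? Keep the answers apart when you compare the groups.

Is CD68 then the true macrophage total? You can't rely on that, because smooth muscle cells can switch it on. Check for overlap with smooth muscle actin, knowing that they can lose actin too and that ancestry takes lineage tracing. In your thesis, show both measurements and name the marker on each graph.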